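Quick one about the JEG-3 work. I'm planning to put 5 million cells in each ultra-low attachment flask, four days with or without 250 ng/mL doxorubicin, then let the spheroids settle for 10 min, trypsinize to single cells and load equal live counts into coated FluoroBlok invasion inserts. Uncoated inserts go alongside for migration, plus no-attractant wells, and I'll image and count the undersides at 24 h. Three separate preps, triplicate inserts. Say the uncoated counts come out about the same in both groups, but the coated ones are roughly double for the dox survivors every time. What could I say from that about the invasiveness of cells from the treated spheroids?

The uncoated inserts do a lot of work for you here. If the survivors simply moved faster, attached better or multiplied more during the 24 hours, you would expect their uncoated counts to rise too. With equal live cells loaded and similar migration, a doubling confined to the coated inserts points to a better ability to get through matrix. The no-attractant wells will show how much of that crossing happens without a gradient.

I did wonder about trypsinizing the spheroids, since that breaks cell contacts and clips surface proteins. To produce your result, though, it would have to favour one group specifically in crossing matrix while leaving migration alone. Both groups get the same dissociation, and surface proteins are largely replaced within hours, early in a 24-hour assay. Your question is also about cells from the spheroids, which is just what the inserts measure, so it doesn't change my reading.

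For the numbers, average the triplicate inserts within each prep, divide coated by uncoated counts to get an invasion index, and report the treated-to-control ratio with its spread, using the three preps as your n.

You could then say that JEG-3 cells surviving four days of 250 ng/mL doxorubicin in spheroid culture are about twice as invasive in this assay as cells from untreated spheroids, consistently across three independent preparations and with no appreciable change in migration.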